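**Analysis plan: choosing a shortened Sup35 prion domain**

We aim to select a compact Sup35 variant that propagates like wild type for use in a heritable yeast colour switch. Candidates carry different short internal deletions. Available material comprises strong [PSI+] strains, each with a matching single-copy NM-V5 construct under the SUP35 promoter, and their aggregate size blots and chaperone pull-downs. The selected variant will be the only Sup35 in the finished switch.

The existing signals arise when NM-V5 assembles with full-length Sup35, so they describe mixed aggregates that the finished switch will never contain. Such a fragment can make a mutant's enlarged aggregates look normal, even at one native-promoter copy with the same deletion. Selecting on these blots could therefore favour a poorly fragmented variant.

**Primary comparison.** Every candidate will be compared with wild type in strains free of tracer, using semi-denaturing agarose gels, anti-Sup35 detection and matched expression. This result will govern selection.

**Tag qualification.** Captures will use full-length Sup35 carrying the candidate deletion and a small epitope at the M–C junction. Each tagged pair will share a gel with its untagged counterpart and will qualify only by reproducing the direction and approximate magnitude of any shift.

**Chaperone association.** We will define s, the soluble fraction, as Sup35 signal entering an SDS-polyacrylamide gel after SDS treatment at 53°C over that at 100°C. For qualified tags, Hsp104, Ssa1 and Sis1 binding will each be computed as co-captured chaperone / [captured Sup35 × (1 − s)].

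**Independent confirmation.** Candidates with little or no shift will receive 3 mM guanidine hydrochloride for approximately 12 hours, in tracer-free form and short of curing. Seeds will be counted throughout recovery after washout, because steady-state numbers can conceal a defect. Given unchanged conversion, slow recovery combined with larger aggregates and higher s will be classed as impaired fragmentation. Borderline candidates will be retested with a weakened Hsp104 allele.

**Decision.** We will advance the shortest variant resembling wild type in the tracer-free assays. Candidates that appear normal but were examined only with NM-V5 will be recorded as unresolved, with no difference detectable in its presence. They will not be presumed defective, because masking has been demonstrated for only one deletion, in a single prion variant and strain background.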